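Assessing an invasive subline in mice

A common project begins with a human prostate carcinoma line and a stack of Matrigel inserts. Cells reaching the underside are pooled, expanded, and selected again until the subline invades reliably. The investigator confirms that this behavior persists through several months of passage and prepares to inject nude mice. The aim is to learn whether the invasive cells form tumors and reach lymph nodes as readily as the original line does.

The customary test compares tumor growth and metastasis between the two groups, but it cannot identify which cells grew. Even a stably invasive subline may contain many parental-like cells, and these can supply nearly all of the resulting tumor tissue.

Establish a heritable marker before injection. Compare the cultures by DNA-content flow cytometry, and obtain copy-number profiles from separately sorted peaks. Where no natural difference exists, consider barcoding characterized clones. Measure each population's share of the actual batch injected, and keep unfixed tissue from every tumor and involved node.

For each lesion, divide the number of selected-type nuclei by the total number of human tumor nuclei, leaving out doublets and mouse stroma. The comparison of this fraction with the inoculum is the essential result. Verify ancestry with a second marker, because ploidy can change, and assign growth and spread only to the populations recovered.

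A falling share indicates a disadvantage in that mixture and host. Whether the selected cells can form tumors alone requires purifying them, retesting invasion, and injecting them separately.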